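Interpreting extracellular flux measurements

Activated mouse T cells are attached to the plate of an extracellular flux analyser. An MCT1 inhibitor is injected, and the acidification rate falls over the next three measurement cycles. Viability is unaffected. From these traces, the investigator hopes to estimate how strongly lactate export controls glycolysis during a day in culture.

An early decline may exaggerate the lasting effect, because retained lactate steepens the outward gradient and can restore efflux. Recovery is not assured, however. Results vary among cell types, and lactate itself slows glycolysis in mouse T cells. Slight cytoplasmic acidification also suppresses glycolysis, imitating an export limit. Four measurements are therefore required.

1. Record intracellular pH (pHi) ratiometrically at each dose.
2. Determine permeability by rapidly withdrawing a five-minute, 30 mM lactate load in the continued presence of drug. Use P = β × (initial dpHi/dt)/([H⁺]in[lactate]in), where β is intrinsic buffering capacity from stepwise ammonium removal and [lactate]in = 30 mM × 10^(pHi − loading pH).
3. Follow parallel cultures for about 16 hours in 2 mM each of HEPES and MES. Sum pH changes multiplied by medium buffering capacity, and verify against endpoint lactate.
4. Test tolerance to added L-lactate at matched pH.

Plot relative sustained flux against relative P. Preserved flux signifies compensation, whereas proportional loss at stable pHi favours export limitation. Wherever pHi drops, compare the loss with a drug-free flux–pHi curve made by varying medium pH.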